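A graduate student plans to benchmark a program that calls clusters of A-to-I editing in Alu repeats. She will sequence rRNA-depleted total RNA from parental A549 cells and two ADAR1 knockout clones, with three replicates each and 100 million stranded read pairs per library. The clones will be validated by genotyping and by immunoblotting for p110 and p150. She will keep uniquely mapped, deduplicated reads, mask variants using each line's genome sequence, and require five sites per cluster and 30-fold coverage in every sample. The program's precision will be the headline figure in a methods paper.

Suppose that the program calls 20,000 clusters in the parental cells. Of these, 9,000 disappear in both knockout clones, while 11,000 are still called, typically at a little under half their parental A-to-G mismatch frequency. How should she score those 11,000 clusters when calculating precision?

Scoring every call that survives a knockout as false would give a precision of 9,000 out of 20,000, or 45%. That reasoning works when the deleted gene is the only source of the signal. Human cells, however, have two active enzymes for this kind of editing. ADAR1 does most Alu editing, but ADAR2 can act on the same double-stranded RNA, and these clones retain it.

Consider what a false cluster should do. A genomic variant or a systematic sequencing error should give roughly the same mismatch frequency with or without ADAR1. These clusters lose more than half their signal, and variants have already been masked using each line's genome. Deduplication and the five-site rule make isolated amplification errors an unlikely explanation, while the coverage requirement and replicates argue against sampling noise. Mismapping between Alu copies can survive a uniqueness filter, and could shift if the knockout changes expression, but it is unlikely to produce a similar fall across thousands of clusters in two clones.

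Could some ADAR1 remain? Genotyping and blots showing loss of both p110 and p150 would make that unlikely. The most plausible reading is therefore that many of these clusters are edited by both enzymes, although results differ between labs on how much Alu editing ADAR2 can sustain without ADAR1. The residual signal is larger than one might expect from ADAR2 alone, so its source is less certain than the conclusion that much of the parental signal is real.

Notice also that a typical halving does not validate every cluster. The group could contain a majority that fall sharply and a minority of artifacts that do not move. An unchanged cluster could even be a true ADAR2 target, and these samples cannot separate those cases.

She should score the 11,000 as unresolved, with most expected to be real, and settle them by deleting ADAR2 in the knockout clones before publishing a headline precision. Clusters that then fall to background at adequate coverage join the 9,000 as true positives, and those that persist count as probable false positives. Until then, 45% is only an approximate lower bound, and very likely a large underestimate.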